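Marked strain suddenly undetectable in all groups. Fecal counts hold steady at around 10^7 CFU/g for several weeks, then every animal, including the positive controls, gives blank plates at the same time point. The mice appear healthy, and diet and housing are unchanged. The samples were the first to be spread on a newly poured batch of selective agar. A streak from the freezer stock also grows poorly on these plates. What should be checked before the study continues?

Check the new agar first, because it is almost certainly the cause. Simultaneous loss in every group, with poor growth of the freezer stock, points to the plates rather than the mice.

The likeliest error is too much antibiotic or the wrong one, so review the stock concentration, units and volume added. Next, look for a wrong base medium or missing supplement, then for overheating, incorrect pH or overdried plates.

Spot dilutions of the marked strain onto the suspect batch, an old or borrowed good batch, nonselective agar and a remake using fresh antibiotic stock. Include an unmarked strain to confirm selection. Failure on the suspect batch alone settles it. If the remake also fails while nonselective plates work, recheck the recipe and the strain's resistance. If everything fails, check the incubator and atmosphere.

Collect fresh pellets now and freeze a portion in 15 to 20% glycerol, along with any leftover homogenates. Replate on verified agar, noting that storage may lower counts. Strain-specific qPCR can confirm presence if culture cannot be rescued.

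Record the blank time point as a technical failure, and do not redose or remove any animals because of it. The study can continue once control counts recover. From now on, test each batch before use and keep a sleeve of the previous one.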